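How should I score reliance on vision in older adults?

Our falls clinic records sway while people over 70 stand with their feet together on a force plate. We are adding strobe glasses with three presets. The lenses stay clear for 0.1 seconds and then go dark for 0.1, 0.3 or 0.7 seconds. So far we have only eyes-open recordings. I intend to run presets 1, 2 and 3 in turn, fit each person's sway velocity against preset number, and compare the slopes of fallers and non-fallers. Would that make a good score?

Analyze the presets as three separate categories, and drop the slope unless a pilot shows that they get progressively harder. Your glasses flicker more slowly as they block more vision, so the preset number mixes two changes. Someone who sways heavily at all three could have a slope of zero, just like someone who is unaffected.

1. Describe each preset by its occluded fraction, dark / (clear + dark), and its frequency, 1 / (clear + dark), using seconds. Yours give 50% at 5 Hz, 75% at 2.5 Hz and 87.5% at 1.25 Hz.

2. Pilot all three alongside eyes-open and eyes-closed stance, with a spotter. In healthy young adults on one leg on a firm surface, sway tends to plateau by about half occlusion. With chronic ankle instability, faster flicker may even be worse, although the evidence is thin. You cannot assume either pattern in older people on two feet, so your pilot must establish the order.

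3. Counterbalance the presets. Running them in turn would mix their effects with practice and tiredness.

4. Choose total or mediolateral velocity in advance. Score each preset as 100 × (preset − eyes open) / eyes open.

5. Fit a repeated-measures model with fall history, categorical preset and their interaction. Test the interaction two-sided before averaging presets, because an average could dilute a group difference found at only one of them.

6. Examine raw velocities, order effects and failed attempts within each group. Less steady patients will repeat more trials, gaining both practice and fatigue. Call a preset harder only where the data support it.

If the clinic needs a true slope, look for glasses that vary occlusion at a fixed frequency, or use steady dimming, and confirm that sway rises across the range you choose.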